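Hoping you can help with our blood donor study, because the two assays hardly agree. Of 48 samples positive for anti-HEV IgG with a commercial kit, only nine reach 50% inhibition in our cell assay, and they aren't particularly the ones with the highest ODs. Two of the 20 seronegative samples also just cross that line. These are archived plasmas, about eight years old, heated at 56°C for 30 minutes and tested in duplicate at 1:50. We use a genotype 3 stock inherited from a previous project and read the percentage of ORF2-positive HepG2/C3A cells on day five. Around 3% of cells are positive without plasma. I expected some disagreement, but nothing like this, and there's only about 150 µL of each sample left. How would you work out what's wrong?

My best bet is the virus stock. HEV from culture supernatant is quasi-enveloped, which hides the capsid from antibodies. Save the donor samples while you check these causes, likeliest first:

1. The virus is shielded. Find out how it was harvested, then titrate WHO reference serum or convalescent plasma against your stock and a nonenveloped one from washed, freeze-thawed cells, matching infectious input. If only the lysate neutralizes well, switch to it. It also carries less secreted ORF2, which can absorb antibody. Bile salt treatment of your stock, followed by detergent removal, is the fallback.

2. The assay is noisy. With 3% infection and two negatives crossing 50%, borderline results mean little. Count whole wells, aim for several hundred positive cells in controls, and normalize to pooled seronegative plasma at the same dilution. Check cell counts and the anticoagulant, since heparin can inhibit attachment.

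3. The 1:50 dilution misses weak neutralizers. ELISA measures binding, so OD needn't track neutralization. Try 1:20 with matched negatives.

Frozen storage and your heat treatment are unlikely culprits, as IgG tolerates both.

Once the controls separate cleanly, retest a few high, low and negative samples before the rest. Duplicate 100 µL wells at final dilutions of 1:20, 1:80 and 1:320 need under 20 µL of each plasma.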